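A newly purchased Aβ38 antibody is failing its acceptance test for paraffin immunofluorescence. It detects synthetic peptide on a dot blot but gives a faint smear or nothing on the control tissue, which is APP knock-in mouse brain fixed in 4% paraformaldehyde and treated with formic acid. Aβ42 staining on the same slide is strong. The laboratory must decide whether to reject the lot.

**Possible cause:** The control tissue may be at fault. In these mice, this fixation and retrieval can smear or hide Aβ38 while sparing Aβ42, so adding more antibody may not help.

**Remedy:** Make new control blocks from a saline-perfused, plaque-bearing mouse. Fix one hemisphere in Bouin's fluid for a day and the other in paraformaldehyde. Give both sets of sections four minutes in 98% formic acid, then stain and image them identically. Solid Aβ38-positive plaques with Bouin's alone implicate fixation. Evidence across antibodies is thin, so run this check before rejecting the lot.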